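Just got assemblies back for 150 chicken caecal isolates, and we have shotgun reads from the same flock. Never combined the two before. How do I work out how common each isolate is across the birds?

Map each bird's reads against a dereplicated set of your isolate genomes. That gives you both prevalence (how many birds carry each organism) and relative abundance. I'd work at species level first, because nearly identical isolates compete for the same reads.

- Check the assemblies with CheckM2, keeping those above 90% completeness and below 5% contamination, and name them with GTDB-Tk.
- Cluster them with dRep at 95% average nucleotide identity, recording which isolates belong to each representative. Make sure contig names are unique across genomes.
- Trim the reads with fastp and remove host reads by mapping to the chicken genome with Bowtie2.
- Run CoverM in genome mode against all representatives together, requiring 95% read identity and 75% of each read aligned. Request relative abundance, mean depth and covered fraction.
- Call a species present when at least 10% of its genome is covered, then check that your conclusions survive a stricter and a looser cutoff.

Compare breadth with depth before believing a detection. At 1× mean depth, roughly 60% of the genome should be covered. Much less suggests reads from a relative or shared mobile elements. Shallow samples also miss rare species, so subsample to similar read counts when comparing prevalence.

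Keep the unmapped fraction in your results. Caeca contain many uncultured organisms, and rescaling your isolates to 100% would exaggerate them. Don't be surprised if easy growers such as E. coli and Enterococcus turn out to be scarce. For each species, report the percentage of positive birds and median abundance among carriers.

For a faster first look, sylph accepts your own genomes and works well at low coverage. If cross-mapping is a problem, add public chicken gut metagenome-assembled genomes before dereplicating. If you need to know whether a bird carries your exact strain, follow up with inStrain, which needs about 5× coverage and so only suits the more abundant organisms.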